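Primary lung alveolar cells need supporting fibroblasts in culture, but those same fibroblasts make stem-cell-derived alveolar cells lose their identity markers. Grow both alike and they seem less similar than they can be. The remedy is to omit fibroblasts from the derived cultures and stagger plating. Conditions built around a reference can disadvantage whatever is compared with it.

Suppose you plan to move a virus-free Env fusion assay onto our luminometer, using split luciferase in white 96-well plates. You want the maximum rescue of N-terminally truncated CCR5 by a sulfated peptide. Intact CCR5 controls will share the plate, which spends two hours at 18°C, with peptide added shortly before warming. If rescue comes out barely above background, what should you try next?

Before raising the detector gain, notice that the test and reference wells share a routine developed for the reference. The cold hold, like the fibroblasts, serves one population at the other's expense, so a useful peptide could be dismissed. Imaging assays can understate rescue this way. We suspect luminescence will too, but you should check.

Separate temperatures alone are unlikely to be enough. Truncated CCR5 appears to engage Env slowly, and only once peptide is bound, so the peptide belongs in the entire hold. Use two plates. Keep intact controls at 18°C, and hold truncated targets at about 27°C for two hours, with 200 μM peptide from mixing. Give both two hours at 37°C without washing. Wells given a saturating gp41 inhibitor just before warming should stay at background; otherwise, cool the hold. Run your original schedule alongside, which should give less rescue if it was the limitation.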